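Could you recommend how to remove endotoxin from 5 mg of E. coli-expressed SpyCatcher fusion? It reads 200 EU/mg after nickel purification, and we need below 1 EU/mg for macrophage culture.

I'd rebind the protein to nickel resin and wash it with Triton X-114, then polish if needed. You need more than a 200-fold reduction, so allow for two steps and some protein loss.

1. Prepare buffers with endotoxin-free water and use certified pyrogen-free plastics. Soak reusable equipment in 0.5 M NaOH for at least an hour and rinse well, since autoclaving won't reliably destroy endotoxin.

2. Dialyse or dilute the imidazole to below 20 mM, and bind the protein to about 0.5 to 1 mL of fresh nickel resin.

3. Wash at 4 °C with 50 column volumes of binding buffer containing 0.1% Triton X-114. Keep it cold, because the detergent separates out near room temperature.

4. Follow with at least 20 to 30 column volumes of cold, detergent-free buffer, as residual Triton harms macrophages and interferes with endotoxin assays.

5. Elute with 250 to 300 mM imidazole, exchange into endotoxin-free PBS and sterile filter.

6. Measure protein and endotoxin, using a LAL or recombinant factor C assay at two dilutions. Include a spiked sample, which should give 50 to 200% recovery.

If you're still above 1 EU/mg, repeat the wash or use a polylysine endotoxin removal resin. SpyCatcher is acidic and can stick to cationic resins, so try a small portion first in about 0.3 to 0.4 M NaCl.

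If the His tag has been removed, use phase separation instead. Mix with 1% Triton X-114 for 30 minutes at 4 °C, warm to 37 °C for 10 minutes, spin warm and keep the upper phase. Do three rounds, then remove residual detergent with adsorbent beads. For repeated preparations or stubborn contamination, expression in ClearColi is worthwhile, although its modified LPS can still register in LAL assays.

In the macrophage experiment, include a buffer control and protein with and without polymyxin B, alongside LPS treated the same way. A response that polymyxin suppresses points to remaining endotoxin.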